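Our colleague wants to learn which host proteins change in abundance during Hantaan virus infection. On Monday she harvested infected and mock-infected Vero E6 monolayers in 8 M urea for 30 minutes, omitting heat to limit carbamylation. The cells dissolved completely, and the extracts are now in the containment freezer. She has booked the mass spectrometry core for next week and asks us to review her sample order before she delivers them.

The run order can wait, because these extracts must be treated as infectious. Hantavirus in cells can survive unheated 8 M urea, and switching to 1% SDS would not solve that. Neither denaturing power nor activity against free virus predicts inactivation of a monolayer.

She should postpone delivery and try a fresh harvest in 0.5% NP-40 for 30 minutes. Evidence for this gentler treatment is limited, so she must test her complete buffer on replicate infected wells at her highest cell load and lowest volume.

After two rounds of dilution and 100-kDa ultrafiltration, she should culture the retained material on fresh cells for at least 7–9 days, ideally passaging further, and test the supernatant by immunostained plaque assay. Two identically processed controls must yield virus: saline-treated infected cells, and uninfected lysate lightly spiked after filtration. One positive treated well rejects the buffer.

With a pass and biosafety approval, she can submit new infected and mock extracts prepared alike, telling the core that detergent must be removed before analysis.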